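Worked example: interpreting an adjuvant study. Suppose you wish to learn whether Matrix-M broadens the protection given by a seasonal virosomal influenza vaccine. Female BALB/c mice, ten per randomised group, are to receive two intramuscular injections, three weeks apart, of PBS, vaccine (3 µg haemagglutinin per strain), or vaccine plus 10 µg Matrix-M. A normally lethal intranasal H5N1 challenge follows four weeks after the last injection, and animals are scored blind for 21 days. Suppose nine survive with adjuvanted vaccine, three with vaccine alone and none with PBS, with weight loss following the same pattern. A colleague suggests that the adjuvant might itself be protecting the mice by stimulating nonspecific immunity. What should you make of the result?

Let's put the groups on the board: none of ten survive with PBS, three with vaccine and nine with vaccine plus Matrix-M. The comparison we care about is nine against three, which gives a two-sided Fisher's exact p of about 0.02, and weight loss points the same way. Since a seasonal vaccine contains no H5, this is protection beyond its own strains.

Our colleague is right that innate stimulation can protect mice against influenza, and we have no adjuvant-only group to measure it. So we ask what it would have to do here. It would need to rescue roughly six more mice in ten from a lethal airway infection, four weeks after an injection into muscle. Matrix-M causes a burst of cytokines and cell recruitment, mainly in the muscle and draining lymph nodes, that subsides within days. Nonspecific protection is most credible when a stimulant is given shortly before challenge or directly into the airway. Longer-lasting innate training exists, but an effect this large from this route and interval is unlikely.

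Against that, we have a ready explanation in adaptive memory, which should be well established at four weeks. The vaccine's H1N1 component shares haemagglutinin stalk epitopes with H5 and carries a related N1 neuraminidase. Matrix-M strengthens antibody and T-cell responses, so it could readily lift weak cross-reactivity to a protective level.

We should conclude that Matrix-M improves the seasonal vaccine's cross-protection against this H5N1 challenge in mice, most likely by enhancing vaccine-specific immunity. An adjuvant-only group in a follow-up would close the formal gap, and we would expect it to resemble PBS, but its absence does not overturn the result. Survival alone cannot tell us whether new epitopes are recognised or existing cross-reactive responses are simply stronger. Stalk and N1 serology, T-cell assays and serum transfer would address that.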